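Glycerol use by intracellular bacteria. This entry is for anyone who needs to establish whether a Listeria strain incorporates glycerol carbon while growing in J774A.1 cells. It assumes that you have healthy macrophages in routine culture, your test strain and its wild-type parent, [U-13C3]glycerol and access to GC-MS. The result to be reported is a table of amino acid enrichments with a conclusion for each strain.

The decisive requirement is a short labelling period without glucose. Even 2.5 mM glucose can abolish labelling of host and bacteria while the cells stay healthy, so adding tracer to ordinary or low-glucose medium invites a false negative.

1. Maintain the macrophages with glucose until infection, because they fare poorly on glycerol for long.
2. At infection, wash and change to glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Glycerol must enter the host first, and glucose may hinder this.
3. Keep all subsequent media glucose-free so that the interference does not return. Dialysed serum is a reasonable but untested safeguard.
4. Run the wild type alongside the test strain to demonstrate delivery. A labelled glucose control cannot do this for glycerol.
5. End the incubation at about six hours to spare the host. Check viability and bacterial counts against a glucose-fed infection to detect harm.
6. Analyse host and bacterial protein separately, since interpretation depends on their difference.
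7. Remove the natural abundance contribution so that only tracer carbon counts. Calculate percentage excess as 100 × Σ(i × fᵢ)/n, where n is the carbon count and fᵢ is the fraction with i labelled carbons.
8. Inspect triply labelled aspartate, because Listeria makes its own aspartate but can import alanine.
9. If both fractions lack label, record the run as uninformative and repeat after eliminating residual glucose. If bacteria clearly exceed the host, direct use is likely, and labelling should drop more than tenfold in a mutant unable to catabolise glycerol. If host and wild type are labelled but the test strain is not, a strain difference is plausible.
10. State the medium in your report, because withdrawal may exaggerate reliance on glycerol.

The glucose effect is known from a single mixture and cell line, and no safe concentration is established. Pilot any new system both ways.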